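A test that needs two things to happen will miss cases in which only the interesting one does.

Young brain organoids contain an enzyme that activates thyroid hormone, yet their medium can show no product. Detection there also requires the hormone to survive and leave the cells, which possibly keep it or degrade it.

Likewise, guide RNAs that work in pairs, each directing a cut in one DNA strand, can fail a screen demanding that one guide get both strands cut. Possibly the screen needs a cutting domain that the pairs never use.

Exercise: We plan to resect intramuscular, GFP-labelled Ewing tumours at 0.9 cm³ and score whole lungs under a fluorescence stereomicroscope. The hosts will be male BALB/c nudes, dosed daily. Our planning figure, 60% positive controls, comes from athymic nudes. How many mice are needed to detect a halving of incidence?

Solution: Seeding corresponds to making hormone or nicking DNA, and growing visibly large is the second requirement. If deposits stay small, both arms could score zero however many mice we buy.

With luciferase, Ewing metastases visible in athymic nudes can be undetectable in BALB/c nudes at apparently similar incidence, probably owing to slower growth. Evidence across laboratories is mixed, and the extension to fluorescence is a suspicion. Check it in about ten untreated mice, imaging and then sectioning every lung at even intervals. Score and power the study on histology. If sections support 60%, a fall to 30% requires about 42 evaluable mice per arm, for 80% power at two-sided 5% significance.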